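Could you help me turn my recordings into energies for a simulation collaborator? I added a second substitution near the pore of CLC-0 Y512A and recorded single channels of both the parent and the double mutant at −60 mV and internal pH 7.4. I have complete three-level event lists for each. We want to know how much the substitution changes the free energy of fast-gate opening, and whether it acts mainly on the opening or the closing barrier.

Clean the event lists before taking any logarithms. The Y512A background still inactivates frequently, and some slow closures are under 200 ms, merging with the fast ones. They reduce the apparent opening rate but barely touch closing. A substitution that merely increased inactivation could therefore seem to raise the opening barrier.

1. For each construct separately, obtain τ₀ from the initial slope of the semilogarithmic cumulative zero-current dwell distribution.
2. Strike out zero-current events exceeding 5τ₀, around 50 ms for the parent, including their time and flanking transitions.
3. From the surviving level times T and transition counts N, compute α = (N₀₁ + N₁₂)/(2T₀ + T₁) and β = (N₂₁ + N₁₀)/(2T₂ + T₁).
4. Calculate ΔG = −RT ln(α/β), and subtract the parent's value from the double mutant's. Assuming unchanged prefactors, each barrier shifts by −RT ln(mutant rate/parent rate).
5. Recalculate across cutoffs of 4τ₀ to 10τ₀, and send your collaborator that range.

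Very brief slow closures will survive. If your conclusion depends on the cutoff, fit inactivated states explicitly or rebuild the pair on the cleaner C212S background.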